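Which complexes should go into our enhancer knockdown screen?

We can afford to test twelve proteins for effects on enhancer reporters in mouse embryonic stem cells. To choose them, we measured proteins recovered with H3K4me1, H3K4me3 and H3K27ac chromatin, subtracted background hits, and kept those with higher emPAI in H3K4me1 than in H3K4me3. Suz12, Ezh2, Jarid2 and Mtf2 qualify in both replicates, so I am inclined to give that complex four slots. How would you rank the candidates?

Hold those four slots back. All four proteins belong to PRC2, which your selection rule tends to misplace.

PRC2 binds bivalent promoters and spreads well into the surrounding DNA. Your pulldowns sample that whole territory, much of which is equally poor in H3K4me3 and H3K4me1. A slight H3K4me1 advantage is therefore expected without any enhancer preference. Four subunits agreeing twice cannot exclude this, because they all sit on the same fragments.

Rebuild the shortlist before ordering reagents.

1. Keep proteins whose mean emPAI is at least five times the control, and calculate H3K4me3/H3K4me1.
2. Set aside PRC1 and PRC2 components by identity, and hold other near ties as ambiguous.
3. Prioritize the remaining proteins with a clear H3K4me1 excess.
4. For those with emPAI of about 0.1 or more, roughly rank the activity of their regions by H3K27ac / max(H3K4me3, H3K4me1). A low value with a near tie suggests repressed promoters, without proving it.

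No universal margin has been established, so choose yours by seeing which calls disagree with available ChIP-seq. Remember that real enhancer binders often occupy promoters too.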